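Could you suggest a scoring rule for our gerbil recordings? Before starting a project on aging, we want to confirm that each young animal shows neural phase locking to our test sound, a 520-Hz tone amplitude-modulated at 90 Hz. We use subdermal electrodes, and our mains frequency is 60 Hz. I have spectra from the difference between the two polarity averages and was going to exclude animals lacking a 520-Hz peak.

That could exclude healthy animals. Your sound also contains sidebands at 430 and 610 Hz, and phase locking may be detectable only there. Neither coincides with a mains harmonic, so test all three frequencies in every gerbil.

Divide each target's power by the mean of 20 neighboring bins, omitting mains harmonics and other responses. Accept any ratio above 4.54, the F(2, 40) cutoff at 0.05/3, provided the peak disappears with the sound tube clamped. This advice rests on sparse human evidence, so rerecord sideband-only animals to check that it holds.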